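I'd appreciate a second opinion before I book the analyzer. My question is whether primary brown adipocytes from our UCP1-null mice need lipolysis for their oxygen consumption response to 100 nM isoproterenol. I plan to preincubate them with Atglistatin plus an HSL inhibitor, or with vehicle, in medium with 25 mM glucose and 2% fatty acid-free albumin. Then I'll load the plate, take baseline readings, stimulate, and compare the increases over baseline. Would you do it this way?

Your pretreatment targets the lipases ATGL and HSL, and that decides the matter. The compound that causes trouble with this design is the SERCA blocker thapsigargin. It raises these cells' resting oxygen consumption while the stimulated peak holds, so the increase over baseline looks suppressed. With that drug, you would inject during the assay and calculate from the baselines before and after it.

There is no thapsigargin on your plate, and preincubation gives the right answer for combined lipase blockade. The inhibitors also reduce the response when they are added after stimulation, so the effect does not hinge on which starting rate you subtract.

Put inhibitor and vehicle wells on the same plate with matched solvent concentrations. Preincubate, collect a stable baseline, and inject isoproterenol. For each well, take the peak minus the last baseline reading, then compare the groups across independent cell preparations. You should see most of the response disappear with both lipases blocked. Book the analyzer, keep your design, and read that loss as dependence on lipolysis.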